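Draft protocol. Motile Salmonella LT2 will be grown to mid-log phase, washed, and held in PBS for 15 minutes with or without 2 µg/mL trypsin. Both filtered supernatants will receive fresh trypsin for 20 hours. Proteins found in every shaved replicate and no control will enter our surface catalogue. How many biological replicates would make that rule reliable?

Comments. Poor digestion of the controls is the obvious concern, but they get the same 20 hours as the shaved samples.

The rule, however, credits every difference to cutting at the surface. Treating live cells may also change what escapes them or survives handling, and replication only makes such a bias look more convincing.

Here, expect the soluble exported regulator FlgM alongside flagellin after shaving, with little or none in the controls. The evidence is limited and the cause unresolved, but FlgM could pass your rule repeatedly and be catalogued wrongly. No number of replicates makes trypsin-only detection proof of surface location, so change the analysis before booking more runs.

1. Classify all identifications as surface-anchored, secreted or cytoplasmic before comparing tubes.
2. Assess lysis in each culture and treatment with ribosomal proteins and elongation factor Tu, and see whether secreted hits track them.
3. List trypsin-only secreted proteins separately, under protease-dependent recovery, however consistently they appear.
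4. Start with three independent cultures to judge the reproducibility of the anchored candidates, counting repeat injections as technical replicates.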